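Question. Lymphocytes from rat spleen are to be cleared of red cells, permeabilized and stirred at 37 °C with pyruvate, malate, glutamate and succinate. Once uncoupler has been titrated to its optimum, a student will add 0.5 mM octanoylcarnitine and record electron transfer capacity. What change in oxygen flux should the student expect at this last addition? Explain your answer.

Model answer. A further input is being offered to a process already near its limit. There is then little room for a gain, while any adverse action can still show in full. Being a fuel does not guarantee that a compound is harmless.

Little or no rise is therefore likely, but whether flux falls depends on the preparation. Octanoylcarnitine can depress uncoupled respiration in human PBMCs and platelets, for unexplained reasons, whereas in mouse heart and brain it appears simply not to stimulate. Resemblance to PBMCs makes a drop worth suspecting in rat lymphocytes, without proving it. If one occurs, the recorded capacity will be too low.

The student should read capacity before any octanoylcarnitine, then compare its injection with vehicle, using antimycin-corrected readings just before and after. A larger fall than with vehicle would indicate inhibition. Fatty acid oxidation belongs in a parallel, coupled run, with ADP and 0.1 mM malate as the baseline, followed by octanoylcarnitine and cytochrome c.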